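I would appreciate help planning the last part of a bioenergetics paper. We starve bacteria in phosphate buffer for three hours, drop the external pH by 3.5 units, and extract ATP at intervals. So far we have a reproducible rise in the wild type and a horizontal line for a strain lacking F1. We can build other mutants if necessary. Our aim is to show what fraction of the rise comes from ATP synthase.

These curves record the net balance of every reaction making or consuming ATP. A horizontal line can therefore arise because the starved F1 mutant's substrate-level phosphorylation has failed too. Build an FO deletion, which may metabolize well yet still gain ATP in acid. Give separate portions of all three starved strains acid, mock or 5 mM glucose. Accept as background only mutants with a wild-type glucose response, and subtract their mock-corrected acid rise from the wild type's for a tentative estimate. Without an acceptable mutant, report no fraction.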